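Read hastily, a tissue section stained for two malaria parasites shows which is commoner. Yet a species-specific probe can miss many of its targets, possibly because their RNA is folded, and the better-detected species then takes an inflated share.

Likewise, in probe-based single-cell assays, probes against the same gene can yield vastly different counts, perhaps through unequal binding, so a gene with few effective probes seems weakly expressed. In both cases, uneven detection passes for a difference in amount.

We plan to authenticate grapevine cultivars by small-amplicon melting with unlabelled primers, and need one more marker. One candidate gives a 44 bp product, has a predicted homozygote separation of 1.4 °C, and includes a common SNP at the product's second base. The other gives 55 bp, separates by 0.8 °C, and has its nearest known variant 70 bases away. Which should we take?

A melt curve also reports only what was recognised. The first product's second base lies beneath a primer, so one chromosome could become the poorly detected species, probably by amplifying late. An authentic heterozygous vine might be declared mislabelled.

Take the second marker. Even a 5' mismatch can push a heterozygote's curve toward the perfectly matched allele's homozygote, enough to confuse the call. Since unlisted variants remain possible, screen two dozen diverse cultivars for multiple heterozygote shapes. Repeat odd samples, sequence each curve group's primer sites from outside the amplicon, and replace the assay if those sites differ.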